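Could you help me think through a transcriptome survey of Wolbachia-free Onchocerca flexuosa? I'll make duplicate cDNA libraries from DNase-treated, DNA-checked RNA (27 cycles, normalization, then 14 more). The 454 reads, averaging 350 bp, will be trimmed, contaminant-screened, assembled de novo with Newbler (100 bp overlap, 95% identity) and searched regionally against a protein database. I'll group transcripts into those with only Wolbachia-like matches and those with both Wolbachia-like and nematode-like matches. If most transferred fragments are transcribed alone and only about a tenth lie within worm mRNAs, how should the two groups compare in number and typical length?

The starting ratio is about nine standalone fragments to one embedded fragment, so the question is how sequencing and classification alter it.

The first concern is read length. A convincing protein match needs roughly 100 to 150 bp, so a sequence showing both kinds needs about 200 to 300 bp, plus any intervening untranslated sequence. A 350 bp read manages this only when well centred on the junction, whereas a 1 kb contig has ample room. Rare transcripts will often lack the 100 bp overlaps needed to assemble, so some embedded fragments will appear Wolbachia-only. This widens the numerical gap and selects for long sequences in the mixed group.

Expression could work the other way, since worm mRNAs may be more abundant than standalone transcripts. However, embedded fragments would need to be recovered, with their junctions, about nine times as often to equalize the groups. Normalization compresses abundance differences, making that unlikely, particularly if singletons are retained.

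Amplification also deserves attention. Twenty-seven cycles allow roughly a hundred-million-fold gain, so the first PCR may plateau, encouraging chimeras. Yet roughly one in ten standalone fragments would need a false, recognizable worm partner just to double the mixed group, and about four in ten to erase the gap. Template switching mainly joins related sequences, so such rates are implausible, although individual junctions should be confirmed in both libraries.

The Wolbachia-only group should therefore be much larger, roughly nine to one or more, and typically shorter, often near one read length or a small contig. The mixed group should be small and longer, plausibly several hundred bases to over a kilobase, provided its two matches occupy separate regions. That length difference partly reflects the room needed to detect both matches, so it would not establish that standalone RNAs are themselves shorter.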